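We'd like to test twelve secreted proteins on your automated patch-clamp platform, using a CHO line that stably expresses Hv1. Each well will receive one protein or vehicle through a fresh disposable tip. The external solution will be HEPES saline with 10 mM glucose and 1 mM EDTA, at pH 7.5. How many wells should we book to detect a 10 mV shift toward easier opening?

Carryover is the usual concern in such a run, but fresh tips and one addition per well deal with it.

Before counting wells, we need to know whether your vehicle is a stimulus in its own right. A control that moves the outcome toward the treated value shrinks the difference on which a power calculation rests. In psychology, for example, a quiet nature film used as the control for inducing detachment can leave people somewhat detached itself, disguising the strength of the real procedure.

EDTA could do that to your vehicle wells. You might then obtain twelve very precise negatives from a panel containing real activators, however much you replicated.

In HEK293T cells, 1 mM EDTA or EGTA shifts Hv1 activation by about −40 mV, and even albumin can shift it no further. We can't assume the same for your line, so please book a pilot first. Use four pH-matched conditions: saline without chelator or added divalents, that saline with 500 µM albumin, with 1 mM EDTA, and with both. This should show how much response is masked. We'll calculate well numbers from the scatter in the chelator-free recordings and screen in that solution. Reserve time afterwards to test hits on the zinc-resistant H140A mutant and in a binding assay, since a protein might simply be removing inhibitory metal.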